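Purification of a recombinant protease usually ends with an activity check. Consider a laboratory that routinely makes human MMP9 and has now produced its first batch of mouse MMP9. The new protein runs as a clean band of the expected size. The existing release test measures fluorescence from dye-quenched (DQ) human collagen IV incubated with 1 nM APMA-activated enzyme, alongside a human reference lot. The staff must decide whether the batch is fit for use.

A quick verdict from this test could send good protein to the waste bin. The human reference will normally produce rising fluorescence, but active mouse MMP9 is expected to be indistinguishable from substrate alone. The two enzymes are only about 75% identical, and a substrate validated for one needs separate validation for the other.

Release should therefore depend on a substrate that both digest, such as a sensitive quenched peptide. Use it at 20 µM, beginning near 0.15 nM activated mouse enzyme and 0.06 nM activated human enzyme. Dilute each serially to locate the range in which doubling the enzyme doubles the initial rate. Report the blank-corrected slope divided by enzyme concentration. DQ-gelatin is a suitable alternative.

A batch that fails on these substrates warrants investigation of its activation and quality. A batch that cleaves them, yet fails on a collagen lot that the human reference digests, has a limitation specific to that pairing. Support for this limitation is slender and its mechanism is unknown, so each laboratory should verify it with these controls.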